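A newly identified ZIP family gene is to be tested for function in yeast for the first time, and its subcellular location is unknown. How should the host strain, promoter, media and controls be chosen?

Start with Saccharomyces cerevisiae zrt1Δ zrt2Δ and an inducible promoter, but check localization early, because an active ZIP on internal membranes may not rescue an uptake mutant.

- Add zrc1Δ cot1Δ as a second host, since zinc delivered to the cytosol from outside or from organelles can increase its zinc sensitivity. ZIPs often carry other metals, which fet3Δ fet4Δ (iron) and smf1Δ (manganese) can reveal.
- Use GAL1 on a centromeric plasmid so that a toxic gene stays off during transformation. Pregrow in 2% raffinose and induce with 2% galactose. A moderate constitutive promoter such as ADH1 is better if the host grows poorly on galactose.
- Test rescue in selective medium with 1 mM EDTA, 20 mM citrate at pH 4.2 and 10 to 1,000 µM zinc, using plasticware to limit contamination. Test sensitivity without chelators at 0 to 500 µM added zinc, extending to 3 mM for zrt1Δ zrt2Δ.
- Include empty vector in mutant and parent, ZRT1 as an uptake control, a conserved transmembrane histidine mutant, and glucose plates. Run untagged and GFP-tagged versions, since tags can impair function.

Spot tenfold dilutions of three transformants and score after three to five days at 30°C. Rescue with surface fluorescence supports uptake, while zinc sensitivity with internal fluorescence suggests release from an organelle. If neither appears, confirm expression by western blot and try a ZRE-lacZ reporter, which detects subtler changes in cytosolic zinc.

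An ER or Golgi ZIP may slow even zrt1Δ zrt2Δ, possibly through excess cytosolic zinc. If induction impairs growth, try the cell-permeable chelator TPEN at 20 µM, or less if the vector control struggles. Better growth of the ZIP strain itself is consistent with transport.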